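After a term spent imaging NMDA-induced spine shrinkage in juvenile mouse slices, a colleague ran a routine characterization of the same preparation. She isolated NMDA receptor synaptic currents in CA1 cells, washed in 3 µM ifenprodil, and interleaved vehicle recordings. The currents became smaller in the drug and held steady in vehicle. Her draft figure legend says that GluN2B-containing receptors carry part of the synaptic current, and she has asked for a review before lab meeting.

Her reading is sound, and ifenprodil was a suitable tool. Concern about amino-terminal inhibitors arises when someone sees spines still shrinking in the drug and declares GluN2B unnecessary. Shrinkage can be signaled by agonist binding without ion flow, so testing it takes a glutamate-site antagonist such as conantokin-G. Her measurement and her claim both concern current, which ifenprodil inhibits directly. She has no need to repeat the work with another drug.

She should finish the analysis in the ordinary way. After confirming that series resistance stayed stable and the block reached a plateau, she should calculate each cell's percentage inhibition as 100 × (1 − plateau amplitude / baseline amplitude). She can then average cells within each mouse and compare the values with vehicle recordings from the same time window.

The legend can stay. The axis should refer to ifenprodil-sensitive current, because receptors that combine GluN2A with GluN2B are incompletely inhibited, and the percentage is therefore not a count of all receptors containing GluN2B.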